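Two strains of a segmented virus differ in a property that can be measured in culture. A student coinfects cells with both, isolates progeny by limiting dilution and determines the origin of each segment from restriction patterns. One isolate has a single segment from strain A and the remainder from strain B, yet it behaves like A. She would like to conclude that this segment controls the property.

Question 1: What could her typing have overlooked?

Answer: Several particles may have founded the isolate, leaving A versions of other segments that digests missed. It may also carry mutations.

Question 2: How would she find out?

Answer: She should sequence every segment of the tested passage and both parents, reading the traces for paired parental peaks and new substitutions.

Question 3: When is her conclusion justified?

Answer: It is justified when the property follows that segment in freshly plaque-purified, sequenced subclones and in independent reassortants, since subclones share their founder's mutations.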